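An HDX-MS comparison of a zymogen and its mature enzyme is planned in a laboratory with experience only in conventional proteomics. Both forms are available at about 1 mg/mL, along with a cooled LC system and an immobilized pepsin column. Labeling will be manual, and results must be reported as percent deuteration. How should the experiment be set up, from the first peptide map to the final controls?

Build the peptide map first, then label both forms side by side, with a maximally deuterated control for each to calculate percent deuteration. About 200 µg of each form should cover the work.

Map each form in three undeuterated MS/MS runs, injecting 30 to 50 pmol. Digest at about 100 µL/min in 0.1% formic acid, trap for three minutes, and separate near 0 °C with a ten-minute gradient of 5 to 35% acetonitrile. Search with nonspecific cleavage, including the mature termini, and aim for over 85% coverage. If the enzyme is a protease, check for autolysis and zymogen activation first, remembering that any inhibitor can alter exchange.

For labeling, put both forms in the same buffer and dilute 3 µL into 27 µL of matching D2O buffer at 25 °C (pD is the meter reading plus 0.4). Use 30 seconds, 5 minutes, 30 minutes and 4 hours, in triplicate. Quench with 30 µL of ice-cold phosphate or glycine buffer containing 3 M guanidine, adding 200 to 400 mM TCEP for disulfides. Confirm on a mock mixture that the final pH is 2.5. Inject after a fixed one-minute hold, or flash freeze and thaw each sample identically. Rehearse on a cheap protein, because timing drives manual reproducibility.

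For the maximal controls, unfold and reduce each form in 6 M deuterated guanidine at the same 90% deuterium fraction, comparing four hours with overnight to confirm a plateau. Use guanidine-free quench to keep the final denaturant comparable. Include undeuterated references, randomize the run order, and run blanks between samples to catch carryover.

An active protease may cleave itself even in 6 M guanidine, leaving some peptides without a maximal value. If yours is a protease, prepare this control with and without a saturating active-site inhibitor, added 30 minutes before the denaturant. It may be unaffected, so check whether peptides containing its target residues disappear only without inhibitor, and use the inhibited control for those. A covalent inhibitor can hide the catalytic peptide, so take that value from the uninhibited tube if it survives.

Percent deuteration is 100 times the sample's centroid mass shift divided by the maximal control's shift. Back-exchange around 30% is normal, but above 40 to 45%, check pH, cooling and source temperature. Compare only peptides shared by both forms, reporting the propeptide and cleavage region separately, and trust differences that exceed replicate error and recur in overlapping peptides.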